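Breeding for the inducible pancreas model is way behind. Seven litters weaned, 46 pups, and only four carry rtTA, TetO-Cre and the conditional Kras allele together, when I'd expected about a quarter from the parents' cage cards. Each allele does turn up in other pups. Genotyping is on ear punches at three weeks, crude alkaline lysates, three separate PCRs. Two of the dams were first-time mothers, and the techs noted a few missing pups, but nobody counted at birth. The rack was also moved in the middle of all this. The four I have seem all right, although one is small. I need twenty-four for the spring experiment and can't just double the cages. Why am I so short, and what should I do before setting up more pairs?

My best bet is that the expectation is wrong. Three unlinked alleles, each from one heterozygous parent, give one in eight, or about six of 46, so four is unremarkable. Missing pups and the move needn't explain anything.

1. Regenotype the parents and tally each allele by pair. A true homozygote transmits to every pup.
2. Retest pups lacking just one allele with cleaner DNA and an internal control, since crude lysates drop bands.
3. Count newborns and genotype any dead ones. If triples are dying, test pancreas for leaky Kras recombination. Include thymus and anything abnormal at necropsy, since TetO-Cre may leak elsewhere even when the target organ is clean.

At one in eight, twenty more requires about 160 pups. Making one parent homozygous for rtTA or Cre, if tolerated, halves that, but keep Kras heterozygous. Meanwhile, use trios with proven dams and enroll in staggered cohorts.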